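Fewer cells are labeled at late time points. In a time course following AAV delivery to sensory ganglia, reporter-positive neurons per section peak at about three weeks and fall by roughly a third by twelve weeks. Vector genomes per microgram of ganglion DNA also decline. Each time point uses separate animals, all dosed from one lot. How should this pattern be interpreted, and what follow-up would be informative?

My best bet is that some transduced neurons are being lost. AAV episomes are usually stable in nondividing neurons, and promoter silencing alone would not reduce vector DNA. However, whole-ganglion genomes also fall as nonproductive vector is cleared, so the two declines could have separate causes.

- Overexpression toxicity or an immune response could be killing neurons. Look for ATF3, Nageotte nodules (satellite cell clusters replacing lost neurons), Iba1 and CD3 staining, and axonal degeneration. If present, lower the dose or use a weaker promoter. Infiltrating cells also dilute genomes per microgram.
- Expression could be fading in surviving neurons, particularly with CMV. Retained nuclear vector DNA without reporter RNA supports this and argues for changing promoter. Anti-reporter staining will recover dim cells.
- Sampling or delivery could differ between cohorts. Check individual animals, injection days and staining batches, and recount blind as a percentage of nucleated neuronal profiles. If you select neurons by Nissl stain, also check the reporter channel for missed cells, since very bright neurons may lose Nissl staining at high doses.

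Start by staining spare sections together for reporter, NeuN and injury markers, and score neighboring H&E sections blind for nodules. Estimate total neurons per ganglion stereologically, since density can hide loss. If only 15% were labeled, losing a third removes just 5% of neurons, so unchanged totals would not exclude death.

If that is inconclusive, repeat at three, six and twelve weeks with vehicle, a nonexpressing vector and a lower dose, adding serum neurofilament light to track injury.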